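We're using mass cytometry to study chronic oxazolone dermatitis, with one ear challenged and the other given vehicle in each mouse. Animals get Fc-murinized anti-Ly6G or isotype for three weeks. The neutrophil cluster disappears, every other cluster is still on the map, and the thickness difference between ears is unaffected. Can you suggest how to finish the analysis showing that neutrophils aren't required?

First establish whether monocytes expanded. Your antibody can boost them in blood and inflamed skin, possibly covering for missing neutrophils, and the vehicle ear cannot control for that. Cluster frequencies won't settle it, so multiply each by an independently measured leukocyte total per ear or microliter of blood. Compare against challenged isotype mice, with confidence intervals. If monocytes are up, withhold your conclusion and repeat using, for example, rat 1A8. That reagent is weaker, so verify substantial tissue neutrophil loss, without relying on Ly6G, as well as unchanged monocyte numbers.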